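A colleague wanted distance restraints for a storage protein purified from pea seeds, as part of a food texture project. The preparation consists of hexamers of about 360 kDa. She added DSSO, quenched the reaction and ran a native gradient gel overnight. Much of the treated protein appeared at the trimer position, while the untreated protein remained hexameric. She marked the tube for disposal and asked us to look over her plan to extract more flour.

The tube should be kept, because the gel cannot tell when the hexamers came apart. A DSSO-treated complex can hold together in solution and still split during electrophoresis. Modified lysines may weaken a contact that the reagent never bridges. That explanation is untested, and nobody knows how common the effect is, so she needs to check her own sample.

1. Treat the trimer band as provisional.
2. Run quenched and untreated protein through the same size-exclusion column, at similar concentrations in physiological buffer. This is the deciding step. The resin must resolve 180, 360 and 720 kDa. Use the untreated peak as the reference, since shape affects elution. If even that sample dissociates, use another solution measurement at the working concentration.
3. If the profiles match, collect the treated peak for digestion, even if it splits again on a native gel. If larger or smaller species appear, keep only well-resolved hexamer fractions. Extract more flour only if too little is recovered.
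4. Run reducing and nonreducing SDS gels with untreated controls to separate the effects of DSSO from existing disulfides. Leftover monomer and a faint fully linked band are acceptable. A small or lysine-free interface gives few bridges, and more reagent cannot supply missing residues.
5. Where subunits are identical, digest monomer and oligomer bands separately. Links in the reduced monomer lie within a subunit. Assign a link between copies only when extracted ion intensities confirm its absence from the monomer, since identifications are often missed.
6. Map the links onto an available structure. Most should span no more than about 26 Å between alpha carbons. Longer ones suggest flexibility, model error or contaminating conformations.

Her report should note that matching elution supports a hexamer without proving an unchanged conformation, and that missing links do not rule out a contact.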